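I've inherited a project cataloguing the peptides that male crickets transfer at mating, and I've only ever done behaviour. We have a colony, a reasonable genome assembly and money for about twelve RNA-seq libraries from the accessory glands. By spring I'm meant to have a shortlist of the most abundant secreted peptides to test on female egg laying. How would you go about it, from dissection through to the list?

I'd sequence the glands, rank the predicted secreted products by abundance, and check which reach the female by mass spectrometry.

- Use mature males of one age for eight gland libraries, four from virgins and four taken a few hours after mating, during replenishment. Use the other four for male bodies without reproductive organs, to exclude generally expressed genes.
- Dissect chilled males in cold saline, pool about five per library, and freeze immediately. Extract with TRIzol and DNase treat. Insect 28S RNA often splits, so a low integrity score needn't mean degradation.
- Request stranded, whole-transcript poly(A) libraries with 30 million 150 base read pairs each.
- Align with HISAT2, assemble with StringTie, and quantify with Salmon. Add a Trinity assembly if many reads don't map.
- Predict proteins with TransDecoder, lowering its minimum to 30 amino acids. Keep those with a SignalP signal peptide and no further membrane helix in DeepTMHMM.
- Rank gland-enriched genes by coding sequence depth (aligned bases there divided by its length), scaled to sum to a million across all coding genes per library, then averaged. Whole-transcript TPM can overrate a peptide if its reads pile up in a long 3′ untranslated region.
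- Inspect the top twenty in IGV, checking that reads cover the peptide itself. Keep unknowns, because seminal proteins evolve quickly.

Freeze fresh spermatophores as you go. A proteomics facility can search their contents against your predictions, helping you pick five to ten for injection into virgin females alongside saline controls. Book sequencing now, and pilot the assay with gland extract while you wait.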